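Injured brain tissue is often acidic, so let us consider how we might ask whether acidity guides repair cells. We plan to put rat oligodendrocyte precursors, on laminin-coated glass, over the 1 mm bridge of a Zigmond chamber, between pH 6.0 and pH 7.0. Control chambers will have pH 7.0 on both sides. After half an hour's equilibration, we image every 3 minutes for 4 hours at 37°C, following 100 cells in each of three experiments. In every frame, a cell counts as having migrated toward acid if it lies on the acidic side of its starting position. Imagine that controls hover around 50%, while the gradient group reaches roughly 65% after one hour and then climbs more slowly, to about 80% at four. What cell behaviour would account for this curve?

With steady drift, mean displacement grows with time while random spread grows with its square root. A 65% fraction puts the mean about 0.39 standard deviations toward acid. Quadrupling the time doubles this, predicting roughly 78%, close to the observation.

A brief initial shift could persist in this cumulative score, but subsequent wandering would dilute it, taking 65% down to roughly 58%. It cannot explain the rise.

The glass, illumination, warming and any flow from loading could affect movement, but the controls share them and show no bias. Acidifying the medium adds counterions, although probably only millimolar amounts against a large salt background. Laminin is less inert, since integrin binding to it can vary with pH. Graded adhesion would, however, be a mechanism of acid guidance. Simple trapping by slowing in acid is unlikely to put four cells in five on the acidic side of their own starting points.

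The curve is best explained by a random walk with a sustained, roughly constant bias toward acid. Its flattening follows from the scoring and requires neither adaptation nor a fading gradient, and 80% does not imply that the remaining cells are unresponsive. Mean displacement toward acid should grow approximately linearly with time.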